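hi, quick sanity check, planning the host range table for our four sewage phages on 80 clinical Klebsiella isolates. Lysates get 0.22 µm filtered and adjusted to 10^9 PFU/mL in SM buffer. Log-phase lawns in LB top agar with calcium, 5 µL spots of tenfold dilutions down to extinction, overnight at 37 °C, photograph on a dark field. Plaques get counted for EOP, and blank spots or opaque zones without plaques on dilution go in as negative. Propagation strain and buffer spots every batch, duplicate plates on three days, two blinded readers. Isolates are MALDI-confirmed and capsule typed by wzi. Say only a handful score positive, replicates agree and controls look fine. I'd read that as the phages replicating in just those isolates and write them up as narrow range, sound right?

Finding only a few hosts would be plausible, since many Klebsiella phages recognise particular capsule types. I still want to check what each score establishes. Concentrated lysate can clear a lawn through lysis from without, and capsule depolymerases can leave hazy zones without any infection. Diluting to individual plaques handles both, so I trust the positives. Filtration could remove large phages, but you adjust the titre afterwards, and propagation strain spots confirm activity. Calcium and log-phase cells cover the usual adsorption and growth requirements.

The negatives are harder. Plaque assays work best on smooth laboratory lawns, where progeny diffuse freely and kill enough neighbours to leave a visible hole. Clinical Klebsiella can produce thick, mucoid lawns that restrict spread and obscure small plaques. Resistant capsule-loss variants can also overgrow an infected patch overnight, while slow adsorption or a small burst may let the lawn outrun the phage. In each case, a phage could produce progeny yet leave a blank spot or an opaque zone, which you would enter as negative.

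Would the controls catch that? The propagation strain was effectively chosen for plaquing well, so it says little about the other lawns. Agreement across days and readers would not help either, because these are reproducible properties of each isolate. The wzi types may highlight suspicious negatives that share a capsule with a positive, although intracellular defences could also explain those. So the table measures plaque formation soundly, but saying that replication occurs in just those isolates goes further than the assay can.

I would run the experiment unchanged and alter only the claim: report a narrow plaquing host range on this panel under these conditions, with negatives described as producing no detectable plaques. I am confident that this wording is supported. The phages may well have a narrow replication range too, but stating that from these plates risks excluding hosts that support infection without visible plaques.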